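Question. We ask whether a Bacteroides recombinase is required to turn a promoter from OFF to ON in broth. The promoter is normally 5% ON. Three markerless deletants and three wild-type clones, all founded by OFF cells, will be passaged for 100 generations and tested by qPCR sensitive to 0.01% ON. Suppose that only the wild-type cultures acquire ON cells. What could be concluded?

Model answer. Poor sensitivity is not a serious objection, since the assay reaches 500-fold below the normal level.

The mutants come from a lopsided population, and stopping a switch tends to trap its commonest position. That spoils attempts to collect every orientation, because deletants are mostly alike and the rest take extra work, such as lending the recombinase back on a curable plasmid.

The bias matters, however, only if the rare orientation is needed as starting material. This question concerns departure from OFF, so OFF founders are exactly what it requires, and the controls start there too. The deletants can be used as they are. The recombinase is required for detectable OFF-to-ON switching under these conditions.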